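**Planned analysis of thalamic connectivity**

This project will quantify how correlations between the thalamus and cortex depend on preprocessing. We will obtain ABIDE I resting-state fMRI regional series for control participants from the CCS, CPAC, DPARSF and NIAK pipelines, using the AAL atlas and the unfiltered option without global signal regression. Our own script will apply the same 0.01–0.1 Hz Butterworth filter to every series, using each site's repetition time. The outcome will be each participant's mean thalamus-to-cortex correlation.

Filtering becomes confounded with pipeline when some inputs are band-passed and others are not. This occurs with ABIDE I's ready-made "filtered" regional series without global signal regression, because NIAK's are copies of its unfiltered series while those of CCS, CPAC and DPARSF are truly filtered.

Our design starts from the unfiltered files and passes them all through one script. Every series therefore receives the same filter, regardless of what went wrong in the ready-made files, and no audit of those files is needed.

We will retain participants with usable data from all four pipelines. After filtering, we will calculate Pearson correlations between each thalamic region and each cortical region, transform them to Fisher z values, and average them per participant and pipeline. A mixed model will include pipeline and site as fixed effects and participant as a random intercept. We will report all six pairwise pipeline differences with confidence intervals adjusted for multiple comparisons.

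We will interpret those differences as arising from the pipelines' other processing, and run the analysis as specified.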